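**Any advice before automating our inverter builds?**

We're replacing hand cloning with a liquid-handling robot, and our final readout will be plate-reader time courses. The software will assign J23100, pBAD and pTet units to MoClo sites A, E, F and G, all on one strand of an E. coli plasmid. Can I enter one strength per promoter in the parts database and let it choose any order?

**Best answer**

Storing one strength per promoter is standard, but it assumes that strength survives a move. Your robot will change the four-base scar in front of each promoter, and that can shift J23100 or pBAD expression more than tenfold, whichever instrument reads it.

Store promoters with screened spacers instead. Set a reporter target for each, including pTet. Use inverse PCR with two phosphorylated primers, each starting with 18 degenerate bases, then blunt-ligate to place 36 random bases between scar and promoter. Screen about two 96-well plates apiece by flow cytometry, testing regulated promoters in both states with their regulator. Retest and sequence the matches, and register each pair as one part. Repeated promoters get different spacers. Don't substitute a spacer that only looks neutral on paper, as those can leave circuits unreliable.

Will this definitely work? Not for every build. It typically holds these inverters' induction ratios within twofold of the average, but matching spacers haven't been shown to insulate equally. Load the screened parts, and make measuring each finished plasmid the robot's last step.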